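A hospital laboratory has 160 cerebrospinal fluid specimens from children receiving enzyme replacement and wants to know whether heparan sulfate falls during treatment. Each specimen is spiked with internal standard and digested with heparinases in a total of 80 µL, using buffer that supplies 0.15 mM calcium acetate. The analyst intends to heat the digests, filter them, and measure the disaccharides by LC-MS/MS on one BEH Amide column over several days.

Add EDTA to 2.5 mM once digestion is complete, then heat and filter through regenerated cellulose.

**1. Why is heating alone insufficient?**

Heat stops the enzymes but leaves calcium, which also passes through ultrafilters. EDTA is there to protect the column. Without it, BEH Amide separation can decline quickly, letting isomers overlap and inflate concentrations. This rests on one laboratory's experience, with calcium the presumed cause, so follow isomer resolution in a pooled control.

**2. How much stock is needed, and when?**

Use digest volume × 2.5 / (stock concentration in mM − 2.5). Here that means 4.2 µL of 50 mM EDTA for every specimen, calibrator and blank. Confirm that the dose exceeds calcium plus magnesium, including the specimen's share. Add it just before the 10 minutes at 95 °C, because the enzymes use calcium while digesting.

**3. Will any 30 kDa filter plate do?**

No. Polyethersulfone and polypropylene plates can shed PEG-like polymers. Even with regenerated cellulose, first scan a water and acetonitrile rinse for peaks 44 Da apart.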